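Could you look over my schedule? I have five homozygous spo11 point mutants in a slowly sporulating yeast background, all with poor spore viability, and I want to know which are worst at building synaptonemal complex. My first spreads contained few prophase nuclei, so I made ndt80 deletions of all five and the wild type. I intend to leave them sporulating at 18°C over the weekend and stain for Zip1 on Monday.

Go back to your NDT80 parents for this comparison. A weekend of arrest can take a mutant that rarely synapses to some synaptonemal complex (SC) in most nuclei, probably through continued break formation. Other alleles gain little, so identical treatment can still scramble your ranking. Wild type changes too little to warn you.

1. Run a time course for each parent at one fixed temperature, since many alleles are cold sensitive. At 18°C, sample on both sides of 30 hours.
2. Harvest when Red1-positive nuclei and SC peak, and stain for Red1 and Zip1 together.
3. Score at least 100 Red1-positive nuclei. Red1 identifies prophase, so scarcity only means searching more slides.
4. Call zero or one Zip1 line negative, because polycomplexes can look linear. Two or more lines are partial SC, and lines throughout are full SC.
5. Report (partial + full)/Red1-positive nuclei and full/(partial + full).

Check the order at adjacent times and against physically measured crossovers. Save your deletions for asking separately which mutants can synapse given longer.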